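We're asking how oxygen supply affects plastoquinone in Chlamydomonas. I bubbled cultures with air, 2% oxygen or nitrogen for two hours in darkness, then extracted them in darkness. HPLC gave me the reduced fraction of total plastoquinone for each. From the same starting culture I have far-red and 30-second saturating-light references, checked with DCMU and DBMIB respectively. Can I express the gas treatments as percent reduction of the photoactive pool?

Yes, use the usual scaling. It becomes misleading when minutes of illumination push reduction past the brief bright reference, probably through exchange with stored plastoquinone. Your treatments and extractions were dark, so that light-driven effect does not apply.

Calculate 100 × (F − F_ox)/(F_red − F_ox), where F is the sample's reduced fraction, F_ox is the far-red value and F_red is the saturating-light value. Expect aerated cells near the oxidized end and anoxic cells near the reduced end. Present the percentages with their underlying fractions and propagated reference uncertainty.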